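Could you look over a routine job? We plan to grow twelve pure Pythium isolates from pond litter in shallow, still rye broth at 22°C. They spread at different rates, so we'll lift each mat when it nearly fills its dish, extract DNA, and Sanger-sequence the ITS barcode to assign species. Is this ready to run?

You are letting cultures grow large on a single feeding, which can leave them short of a nutrient while they still look healthy. In shallow rye broth, half the free amino acids can go by 20% coverage, and biomass goes on increasing after the rest is used. That is why expression comparisons are staged by assaying spent broth.

Your mats may well be depleted. To mislead you, however, depletion has to change the thing you measure, and you are reading the order of bases in a barcode. That is the same in hungry and fed hyphae. Go ahead as written: grow the mats out, rinse and blot them, and extract the DNA.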